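A protein that is no more concentrated at a worm embryo's spindle than injected dextran might hastily be called unenriched. But dextran itself collects there once the nuclear envelope breaks down, and nobody knows why. Two real accumulations yield a ratio of one.

A yeast mutant can seem equally unremarkable beside normal cells when both spend an hour at 37°C before starvation. The warming, meant only to disable the mutant protein, suppresses stress granules in normal cells too, possibly through chaperones. In both cases, sample and reference agree because the reference has shifted.

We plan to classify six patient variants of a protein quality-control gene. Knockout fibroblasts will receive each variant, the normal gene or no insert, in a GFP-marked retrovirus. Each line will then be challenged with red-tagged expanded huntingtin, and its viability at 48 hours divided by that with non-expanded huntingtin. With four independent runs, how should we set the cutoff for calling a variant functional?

Any cutoff inherits the faults of its reference, so match the parts first.

| Case | Trusted reference | Its own effect | What is hidden |
|---|---|---|---|
| Embryo | Dextran | Accumulates | Enrichment |
| Yeast | Warmed normal cells | Fewer granules | Mutant defect |
| Fibroblasts | Non-expanded huntingtin | May kill | Vulnerability and rescue |

Here the reference may fail only in vulnerable lines, so defective variants could score as well as functional ones. Validating it once in healthy cells won't do. Nor will simply swapping it for the tag, which can also kill knockouts carrying a GFP vector.

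Before choosing a threshold:

- Give every line reagent-only, tag-only, non-expanded and expanded wells.
- Gate transfected wells on the red tag, omitting that gate for reagent-only wells.
- Divide each construct's viable fraction by the same line's reagent-only value, and display the controls too.
- Set the cutoff on that scale, between the no-insert and normal-gene lines, provided that they separate clearly.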